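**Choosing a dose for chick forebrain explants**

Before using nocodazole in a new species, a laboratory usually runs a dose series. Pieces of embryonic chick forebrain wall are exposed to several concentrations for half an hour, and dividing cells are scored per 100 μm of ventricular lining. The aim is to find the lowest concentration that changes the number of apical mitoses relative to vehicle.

Measure apical expansion at each dose, and multiply that dose's density by it before comparing. Trace the lining between the same landmarks before and after exposure, then divide the treated after/before ratio by the vehicle ratio to obtain the multiplier.

Losing microtubules can thin the wall and stretch its lining by about a quarter, diluting an unchanged mitotic population by about a fifth. An uncorrected curve may therefore select a dose that merely reshapes the tissue. Evidence from mouse varies between laboratories, so let your own tracings establish whether chick behaves this way.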